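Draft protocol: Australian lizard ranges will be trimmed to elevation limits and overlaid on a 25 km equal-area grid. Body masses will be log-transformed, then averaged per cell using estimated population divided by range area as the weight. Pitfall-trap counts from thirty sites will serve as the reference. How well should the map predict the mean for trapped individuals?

Comments: This draft multiplies fairly well-known values by poorly known factors. Where real frequencies are unrelated to those values, the factors contribute scatter and correct almost nothing.

Here a numerous but patchy skink could make whole regions appear small-bodied. The fit may therefore be worse than with no weighting. For winter birds, equal weights usually do at least as well against counts, probably because crude densities elevate the wrong species. Lizards need their own check:

1. Build the baseline with weight 1/S for each of a cell's S species.
2. Correlate log abundance with log mass within sites. A strong relationship would mean that this baseline is biased.
3. Calculate observed means from effort-corrected counts at widely spaced, held-out sites.
4. Regress both maps on those means, using the same species, and report R² and slope.
5. Keep equal weights unless population weights perform better.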